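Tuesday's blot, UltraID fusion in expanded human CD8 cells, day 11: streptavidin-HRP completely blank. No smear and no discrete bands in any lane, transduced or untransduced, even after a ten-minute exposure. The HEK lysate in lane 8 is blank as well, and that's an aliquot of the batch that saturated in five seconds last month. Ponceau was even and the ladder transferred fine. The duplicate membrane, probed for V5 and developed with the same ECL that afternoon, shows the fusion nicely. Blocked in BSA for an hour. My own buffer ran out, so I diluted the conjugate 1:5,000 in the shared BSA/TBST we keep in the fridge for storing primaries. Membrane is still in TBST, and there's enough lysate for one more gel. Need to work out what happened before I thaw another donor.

The likeliest culprit is sodium azide in the shared buffer. It is routinely added to stored primaries, and it inhibits HRP. The blank HEK lane and missing endogenous bands show that detection failed, while Ponceau and V5 clear the transfer and ECL. Less likely are a dead conjugate, or biotin in the buffer from milk contamination.

You can probably rescue this membrane:

1. Check the bottle or ask its maker about azide, and make fresh, azide-free 3% BSA/TBST regardless.
2. Spot 1 µL of the HEK lysate on two scraps of nitrocellulose, dry and block. Probe one with conjugate in fresh buffer and the other with conjugate in shared buffer. Signal only with fresh buffer confirms the buffer is at fault. If both are blank, borrow another conjugate.
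3. Meanwhile, wash your membrane in fresh TBST three times for ten minutes.
4. Reprobe with a new 1:5,000 dilution of working conjugate for 45 minutes, wash and develop, starting with short exposures.

If lane 8 stays blank despite a good dot test, wash and probe the V5 duplicate before using your last lysate, bearing in mind that its V5 band may persist.

Hold off thawing for now, because this blot says nothing yet about labeling. Once the bands near 75 and 130 kDa appear, extra smear in the transduced CD8 lanes means UltraID worked. If you get only those bands, check your biotin pulse. The standard 50 µM for 10 minutes can be too little for expanded T cells, so try 500 µM for 2 and 16 hours with the next donor.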